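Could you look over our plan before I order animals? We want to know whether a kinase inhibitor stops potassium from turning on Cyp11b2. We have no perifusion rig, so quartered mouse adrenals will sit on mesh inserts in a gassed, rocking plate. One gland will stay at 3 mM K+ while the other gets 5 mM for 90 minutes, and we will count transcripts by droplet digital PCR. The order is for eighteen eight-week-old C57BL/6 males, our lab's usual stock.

Change the order to females. That potassium step roughly doubles Cyp11b2 mRNA in female adrenal fragments, whereas male fragments should be expected to stay flat. Digital PCR cannot measure inhibition of a rise that never happens, however precisely it counts.

Give the mice a diet containing less than 0.02% potassium overnight. This is part of the working protocol, although its necessity is untested. Rest the fragments at 37°C in 3 mM K+ for 30 minutes, then pretreat both glands for an hour with vehicle, your inhibitor or 10 nM tacrolimus, which should block induction. Keep treatments present during stimulation.

Divide Cyp11b2 copies by reference gene copies in each gland. For each mouse, take log2 of the stimulated value divided by the control value, and compare these across treatments.

Because you are moving from flow to plates, first confirm that vehicle alone gives a log2 ratio near 1. Evidence for the lack of response in males is thin, so add a few to that pilot if you hope to use your usual stock later.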